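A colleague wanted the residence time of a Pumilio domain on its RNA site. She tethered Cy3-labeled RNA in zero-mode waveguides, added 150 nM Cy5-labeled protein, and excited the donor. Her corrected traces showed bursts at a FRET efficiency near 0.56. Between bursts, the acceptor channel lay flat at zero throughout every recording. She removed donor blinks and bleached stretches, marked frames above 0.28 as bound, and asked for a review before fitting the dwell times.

Her assignments are sound, and she can proceed to the fit.

The question for a reviewer of such data is whether labeled protein on the waveguide surface is adding acceptor light. When it does, the acceptor baseline wanders while the donor holds steady. The ratio E = A/(A + D), with A the acceptor and D the donor intensity, can then cross the cutoff without binding, creating events and joining neighboring ones. Traces like that need a classifier that also demands a fall in the donor.

Here the acceptor stays flat at zero between bursts, with labeled protein present at the working concentration. There is no stray signal to carry an unbound frame up to 0.28, so the midpoint between zero and 0.56 is an adequate boundary.

She should convert each run of bound frames to a duration using the frame time, treat runs cut short by bleaching or the end of the movie as incomplete, and fit the distribution as planned. A routine overlay of her calls on both channels would make a useful figure.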